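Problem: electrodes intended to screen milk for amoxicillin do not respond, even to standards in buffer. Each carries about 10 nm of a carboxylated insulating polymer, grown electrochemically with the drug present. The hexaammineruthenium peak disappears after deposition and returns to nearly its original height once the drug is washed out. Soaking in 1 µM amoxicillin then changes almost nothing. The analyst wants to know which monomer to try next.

Likely cause: the drug may be binding unseen. Washing out the template leaves the coating thinner and more porous, and hexaammineruthenium then reacts almost as though it were absent. Filling cavities lowers the peak only while the film limits the probe's reaction. Complete blocking before the wash says nothing about that.

Remedy: keep the monomer for now and read in 10 mM ferricyanide in pH 7.4 phosphate buffer. An anionic film suppresses this probe, and that suppression gives binding something to act on.

Record fresh imprinted and non-imprinted electrodes when bare, coated, extracted (I₀) and incubated (I). Incubate for about 30 minutes in stirred standard without probe, rinsing identically before and after. Look for an I₀ well above the coated value but clearly below the bare one. Calculate S = (I₀ − I)/I₀, and favor conditions giving a large S with a clear lead over the control.

If ferricyanide also recovers fully, suspect film damage and extract more gently. Evidence for this probe preference is narrow, so confirm it by taking both probes through all four stages.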